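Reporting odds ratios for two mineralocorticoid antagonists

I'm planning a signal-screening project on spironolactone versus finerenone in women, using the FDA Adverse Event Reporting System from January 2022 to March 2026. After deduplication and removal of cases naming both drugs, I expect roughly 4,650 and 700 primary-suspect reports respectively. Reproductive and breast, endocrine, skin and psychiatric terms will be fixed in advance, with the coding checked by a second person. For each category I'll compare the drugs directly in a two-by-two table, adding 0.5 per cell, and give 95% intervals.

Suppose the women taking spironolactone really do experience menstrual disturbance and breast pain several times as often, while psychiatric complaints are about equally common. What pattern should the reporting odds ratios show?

Each ratio compares the odds that a spironolactone report mentions a category with the same odds for finerenone, so it reflects shares of reports rather than incidence.

Finerenone is newer and may be reported more readily, which raises the question of whether that could move every ratio. However, if all its events were reported twice as often, both cells in its row would double and the ratio would be unchanged. A different mix of other reports, such as more renal events, could shift the baseline, but it would move your categories roughly together. To create or erase a severalfold gap between reproductive and psychiatric ratios, the bias would have to be strongly specific to one category.

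Precision will depend mainly on the finerenone counts. As a rough illustration, 140 reproductive and breast reports out of 4,650 against 5 out of 700 gives a ratio near 4, with an interval of about 1.7 to 9. Psychiatric terms in 5% of each drug's reports give about 1.0, with an interval of 0.7 to 1.4. Endocrine results will depend on whether your list includes overlapping menstrual terms, and your assumptions make no prediction for skin.

With spironolactone as the numerator, expect a reproductive and breast ratio well above 1, probably severalfold with a wide interval, and a psychiatric ratio much nearer 1, with an interval likely to include it.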